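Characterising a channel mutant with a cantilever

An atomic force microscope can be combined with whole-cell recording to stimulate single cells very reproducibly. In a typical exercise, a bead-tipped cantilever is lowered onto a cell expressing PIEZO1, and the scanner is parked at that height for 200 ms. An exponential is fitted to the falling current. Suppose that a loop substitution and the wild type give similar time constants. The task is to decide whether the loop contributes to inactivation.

A parked scanner does not maintain force. The cell relaxes beneath the bead, so channels probably close partly because their stimulus fades. This deactivation can make a poorly inactivating mutant look normal, however many cells are recorded.

The deciding measurement is cell-attached pressure clamp. With a high-potassium bath and the patch at −60 mV, apply 500 ms suction steps in 5 mmHg increments to −80 mmHg, each preceded by one second at +5 mmHg. Divide peak by end-of-step current and average over three near-saturating pressures. Wild type gives roughly 5 and impaired mutants roughly 2.

Because patches also adapt, measure availability too. Divide the peak at −60 mmHg immediately after 500 ms at −20 mmHg by the rested peak. A ratio near 1 indicates little inactivation. Call the mutant normal only if both measures match wild type, and name the stimulus, since indentation and stretch may gate the channel differently.

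Laboratories report mixed results, and deactivation's role is inferred. Check your own system by inspecting the cantilever's force trace and testing a known slow mutant both ways.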